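**Advice to aerosol facility users**

Multistep regression is meant to estimate how strongly activity propagates among neurons. With calcium imaging, which follows a fixed set of cells in slow frames, the estimate drops when few are recorded. Sparsely sampled animals can therefore seem to have different brains.

Consensus land cover scores are used to describe habitat, but they also fall when the underlying maps disagree. Species living in poorly classified country then appear to shun most vegetation types. In both cases, a background difference passes for biology.

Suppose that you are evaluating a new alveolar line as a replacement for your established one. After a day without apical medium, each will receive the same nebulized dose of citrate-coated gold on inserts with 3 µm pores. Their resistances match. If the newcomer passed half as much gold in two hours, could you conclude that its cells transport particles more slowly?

Early passage also has a background contributor, which could be confused with a cellular difference. Corresponding to neuron count or map agreement is the depth of liquid that each line builds over itself. A deeper layer means lower concentration and farther to travel, so a wetter newcomer would probably appear sluggish and might be needlessly rejected.

We ask you to measure this depth, since it can differ severalfold. Bring ten spare inserts per line, and pipette off their liquid unrinsed at exposure time. Depth in µm is 10 × volume (µL) / area (cm²); layers under 10 µm need confocal imaging. Add the nebulizer's contribution. At 2 and 24 hours, keep two apical rinses apart from cells and basal medium. If the newcomer is wetter, retains gold apically and catches up, repeat at equal depths before calling it slower.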